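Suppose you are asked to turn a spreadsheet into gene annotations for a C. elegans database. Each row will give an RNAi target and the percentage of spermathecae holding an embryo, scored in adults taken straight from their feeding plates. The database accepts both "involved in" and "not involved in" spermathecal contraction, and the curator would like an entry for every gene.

Require movies of ovulation in immobilized worms before entering "not involved."

1. Advance genes with raised occupancy, since counts do catch real regulators.
2. Hold the normal rows. Knocking down gpb-2 leaves the count normal, perhaps because crawling helps expel embryos, yet about half of transits fail under immobilization. Other rows could hide similar defects.
3. Request movies with identically mounted controls, so that failures can be attributed to the knockdown. Annotate those that fail more often as "defective under immobilization."
4. Submit the supported entries, and leave unfilmed normal rows unresolved.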